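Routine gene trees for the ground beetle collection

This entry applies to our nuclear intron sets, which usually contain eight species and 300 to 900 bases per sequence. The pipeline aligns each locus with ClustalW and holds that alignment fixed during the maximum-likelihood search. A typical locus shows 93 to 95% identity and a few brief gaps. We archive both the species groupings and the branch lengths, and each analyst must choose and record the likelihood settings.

1. Infer groupings with gaps treated as missing. ClustalW packs nonhomologous bases together, misleading a per-column indel model enough to leave it marginally behind, even on loci this similar.
2. Never waive step 1 because the summary statistics look good. Misalignment can leave identity and gap content almost unchanged. A narrow indel-model win is more plausible when substitutions and gaps are each near 2%.
3. Consider the indel model separately for relative lengths. With trees scaled to a mean branch length of one, its branch score error can still be about a tenth lower.
4. Examine gap sizes first when using that model. It counts every gapped column separately, so multibase gaps damage both outputs.
5. Verify consequential choices, since evidence beyond small simulated trees is lacking. Simulate families, ungap them, and run our aligner, matching identity and gap content afterward. Try both treatments on true and pipeline alignments.
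6. Record 100 × (indel − missing) / max(indel, missing) from the topology success rates, with a bootstrap over trees. Follow the pipeline result, because real loci pass through the aligner too.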